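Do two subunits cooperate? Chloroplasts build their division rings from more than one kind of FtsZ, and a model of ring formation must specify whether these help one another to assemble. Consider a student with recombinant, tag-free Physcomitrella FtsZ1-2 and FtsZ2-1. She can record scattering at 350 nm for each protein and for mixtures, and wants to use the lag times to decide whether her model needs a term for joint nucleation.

Lag times inform such a model only when the signal comes from filaments, so the buffer must be settled first. The neutral conditions that suit Arabidopsis FtsZ make both moss proteins aggregate, as does raising the salt. Curves obtained in a supposedly physiological buffer may therefore describe precipitation.

Purify the proteins under alkaline conditions and assay them at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Adjust with KOH, since sodium is inhibitory. Start reactions with 5 mM GTP, and do not try to shorten a lag by lowering pH or adding potassium. As the recipe has had little testing, confirm by negative staining that filaments form, and only with GTP.

Next, hold total protein constant. Compare 7.5 µM of each isoform alone with a mixture containing 3.75 µM of each. Doubling total protein could shorten the lag without any cooperation. A mixture that reproducibly starts sooner than either matched control supports a joint term, although rates fitted at pH 10 may not hold inside chloroplasts.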